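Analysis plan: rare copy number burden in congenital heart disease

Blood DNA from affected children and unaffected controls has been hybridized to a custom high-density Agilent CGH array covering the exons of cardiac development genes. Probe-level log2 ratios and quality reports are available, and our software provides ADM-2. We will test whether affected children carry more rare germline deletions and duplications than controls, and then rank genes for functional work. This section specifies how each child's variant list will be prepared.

A hasty burden estimate, built on a strict calling threshold, would omit many exon-sized variants while still counting long, shallow artifacts. ADM-2 scores scale roughly as |mean log2 ratio| × √(probe count) / noise. Real events covering a few probes often barely pass 6, whereas extended drift can pass 8. Moving to 8 could halve the true calls for little gain in precision, weakening the test and distorting the gene ranking.

We will therefore treat both groups as follows.

1. We will aim for a derivative log ratio spread of 0.2 or less and repeat arrays at 0.3 or more.
2. ADM-2 will run at threshold 6, with centralization and GC correction on and Fuzzy Zero off.
3. Intervals will be retained if they have at least two probes and an absolute mean log2 ratio above 0.3.
4. As the principal artifact filter, at least one third of an interval's probes must reach +0.5 for gains or −0.8 for losses, with two required in a three-probe call. Shallow artifacts seldom come this close to the single-copy values of +0.58 and −1.
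5. Two readers will inspect every profile, including uncalled targets, and grade candidates as likely, possible or unlikely against flanking probes and overall noise.
6. Reportable variants will be confirmed by qPCR, since even convincing calls can fail, particularly near centromeres.
7. Some samples will be run in replicate to estimate misses, which may amount to between a fifth and a half of calls in a single run.

These cutoffs have had little independent validation. Before locking them, we will count the confirmed and refuted calls retained under each candidate setting, including small known variants, because large controls pass regardless. If true variants show compressed ratios, we will relax step 4. Suspected mosaic samples will be analysed separately, without these amplitude filters.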